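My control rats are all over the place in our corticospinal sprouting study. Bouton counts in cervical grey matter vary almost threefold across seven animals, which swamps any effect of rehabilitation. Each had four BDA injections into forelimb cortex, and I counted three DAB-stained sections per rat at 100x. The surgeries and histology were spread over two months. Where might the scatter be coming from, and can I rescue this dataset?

The likeliest source is tracing efficiency, which can easily vary threefold with BDA, and there is a good chance you can correct for it. Count labelled axons in each rat's medullary pyramid, or in the dorsal column above your sampling level and any lesion, and plot bouton counts against them. If they track each other, express all your data as boutons per labelled axon.

Next comes staining batch. Plot the normalised values against surgery date, staining date and survival time. If they cluster, stain spare sections from every rat in one run, or include batch in the model. Statistical adjustment only works if batches contain both treatment groups.

Three sections is also a thin sample, because collaterals enter the grey matter in patches. If sections within a rat differ about as much as rats do, count eight to twelve evenly spaced sections from matched segments, blind, ideally with an optical fractionator. Recount a few early slides to check that your criteria haven't drifted.

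Finally, inspect the injection sites, since tracer spreading into hindlimb cortex labels axons that largely bypass cervical grey matter. Make any exclusions blind to treatment.

If no brainstem or spare tissue remains, use the dorsal column axons on your existing slides, provided the lesion spared them. Should the scatter persist, report the effect with its confidence interval and use that variance to size the next cohort.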